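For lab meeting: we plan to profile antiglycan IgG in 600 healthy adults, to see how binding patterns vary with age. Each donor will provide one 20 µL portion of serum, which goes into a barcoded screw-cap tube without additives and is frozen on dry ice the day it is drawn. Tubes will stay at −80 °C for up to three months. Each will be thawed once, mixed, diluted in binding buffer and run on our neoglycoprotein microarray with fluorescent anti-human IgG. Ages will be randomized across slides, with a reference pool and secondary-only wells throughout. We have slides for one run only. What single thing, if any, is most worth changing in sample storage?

With only one run available, the storage effects that matter are those that could alter IgG binding appreciably, especially in a way that tracks donor age.

The first candidate is the dry ice. Carbon dioxide can enter imperfectly sealed tubes and acidify a small sample as it thaws. However, these tubes move to a −80 °C freezer, where trapped gas has time to dissipate. Serum is also buffered by bicarbonate and abundant protein, IgG tolerates a mild, transient fall in pH, and dilution in binding buffer sets the pH at which the antibodies meet the glycans.

The tube itself could remove protein by adsorption. At roughly 10 mg/mL, 20 µL of serum contains about 200 µg of IgG, along with several times as much albumin competing for the plastic. A wetted surface of less than a square centimetre holds on the order of a microgram of protein at most, so the loss is negligible. Water loss also deserves thought at this volume, but sublimation from a screw-capped tube is very slow at −80 °C, and three months is short.

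Freezing concentrates salts and proteins locally, which can leave gradients and promote aggregation. Mixing after the thaw removes the gradients, and IgG in whole serum withstands a single cycle well. Microbial growth stops in frozen serum and enzyme activity is negligible, so preservatives or glycerol would add a variable without solving a problem.

Finally, storage time could correlate with age if older and younger donors are recruited at different times. That would create bias only if binding decayed over the interval, and frozen serum IgG is generally stable for years. Slide effects are addressed separately by randomization and the reference pool.

None of these storage effects poses a material risk to the age comparison. No change is warranted, and the samples can be stored as planned.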